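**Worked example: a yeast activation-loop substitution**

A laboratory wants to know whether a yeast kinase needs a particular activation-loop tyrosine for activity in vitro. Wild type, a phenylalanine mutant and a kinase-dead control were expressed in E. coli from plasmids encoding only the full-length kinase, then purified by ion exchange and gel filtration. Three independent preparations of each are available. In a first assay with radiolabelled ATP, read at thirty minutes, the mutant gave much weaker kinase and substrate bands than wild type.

A ratio taken straight from those bands could misstate the mutant's activity, because it includes background and the wild-type reaction may already have reached a plateau. Rates are needed.

With fusion proteins there would be a further concern. A partner such as GST or MBP can affect a mutant differently from wild type, so a verdict calls for comparing tags and, ideally, removing them. These plasmids, however, encode only the kinase. No partner was present during folding, purification or assay, and the ordinary comparison is appropriate.

1. Measure the concentration and purity of each preparation. Inspect the gel filtration traces to confirm that the mutant elutes like wild type.
2. Set up all three proteins at the same molar concentration, with identical buffer, ATP, substrate and temperature.
3. Sample at several times, separate the products by SDS-PAGE, and quantify the label in the kinase and substrate bands.
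4. Fit slopes over the linear range, treating autophosphorylation and substrate phosphorylation separately.
5. For each set of preparations, calculate relative activity as (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate).
6. Report the mean and spread across the independent preparations.

Values consistently near zero support the conclusion that the tyrosine is required in vitro under these conditions. If activity is consistently retained, report that phenylalanine is tolerated, and give the size of any reduction. Neither conclusion needs to wait for additional constructs.

Keep the claim within what was measured. Loss of activity does not show that the tyrosine is phosphorylated, which would require direct detection. A claim about function in yeast would require expressing the mutant from its native promoter in a deletion strain, beside a wild-type rescue at comparable protein levels. For the question the laboratory has asked, the proteins in hand are sufficient.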